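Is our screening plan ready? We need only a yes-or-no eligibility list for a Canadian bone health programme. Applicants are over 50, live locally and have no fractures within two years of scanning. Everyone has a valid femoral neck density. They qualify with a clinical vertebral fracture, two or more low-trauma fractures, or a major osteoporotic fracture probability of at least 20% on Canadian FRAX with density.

Missing bone densities often spoil such lists, but you have them all. Your cutoff does rest on a score that groups unlike histories, which can understate risk for the most affected members. In FRAX, old clinical vertebral or multiple fractures warrant multiplying major fracture probability by 1.3, and multiple fractures warrant multiplying hip probability by 1.7.

Some of your applicants may well be underestimated in this way. To change your list, though, the error must keep someone out, and everyone with those histories qualifies regardless of score. The people whose admission depends on FRAX have no qualifying fracture or a single nonvertebral one, and need no multiplier, even for a hip fracture. Run the plan as written, applying 20% to the ordinary output.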